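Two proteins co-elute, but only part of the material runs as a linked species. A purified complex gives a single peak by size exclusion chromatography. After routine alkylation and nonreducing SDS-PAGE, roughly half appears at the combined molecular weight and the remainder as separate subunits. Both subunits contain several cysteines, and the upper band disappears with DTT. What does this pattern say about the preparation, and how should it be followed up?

The pattern shows that some of the complex is disulfide-linked, but the gel may not report the fraction linked in solution. Most simply, you have a stable noncovalent complex in which only half the molecules have formed the bond. Alternatively, a fully linked complex loses bonds when buried thiols escape alkylation and attack during denaturation. Exchange can also create links, and free subunits can hide within a single peak.

I'd follow up in this order:

1. Check the sample preparation. Precipitate with cold 10 to 20% TCA, wash with acetone and dissolve in 2% SDS with 40 mM NEM, buffered at pH 6.8. After 30 minutes at room temperature, run it beside your routine sample. More linked material means bonds were being lost, less means they were forming during handling, and no change supports a real mixture without proving it.
2. Establish what the peak contains. Run fractions from across it on a nonreducing gel and measure the mass by SEC-MALS. A constant band ratio and the expected mass support one assembly, whereas unlinked subunits concentrated at the tail suggest free protein or dissociation. Ion exchange may separate these.
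3. Test whether association needs the bond. Treat with 10 mM DTT and repeat the column in reducing buffer. Continued co-elution demonstrates noncovalent binding, provided you confirm reduction on a gel after quenching with excess NEM.
4. Identify the cysteines. Map linked peptides by mass spectrometry after pepsin digestion at low pH, then mutate the candidates individually. One dominant pairing supports a specific bond, while many suggest scrambling. Intact masses can also reveal glutathione adducts or overoxidation that prevent linkage. If the link involves a PDI-type CXXC site, also change its second cysteine to alanine, since it may escape even prolonged NEM treatment and break the bond on unfolding. A much stronger band at the same position implicates that cysteine. The mutant can also stabilize a transient bond, so report both values, with the wild type as a lower bound.

If the mixture is real and you need uniformly linked material, try 1 mM reduced and 1 mM oxidized glutathione at pH 8, then repurify and check activity. If the subunits associate and function without the bond, the preparation may be fine as it is. Before calling the linkage physiological, look for it in acid-quenched cells, since disulfides readily form during purification.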